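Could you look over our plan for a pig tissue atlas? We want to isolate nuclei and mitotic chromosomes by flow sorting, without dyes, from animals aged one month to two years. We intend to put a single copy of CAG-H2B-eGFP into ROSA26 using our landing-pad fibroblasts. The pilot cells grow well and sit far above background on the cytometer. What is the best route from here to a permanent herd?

I would change the promoter strategy before making animals. Pigs with randomly inserted CAG-H2B-eGFP can look normal at birth, then develop disabling ataxia and axon loss at three to five months. Excess fusion protein is the leading explanation, though unconfirmed. Your single-copy version is untested, and ROSA26 offers no protection against a harmful protein.

Let beta-actin supply the transcription instead. Direct Cas9 to the ACTB 3′ untranslated region, keeping the reading frame, stop codon and native polyadenylation signal. Your circular donor needs only an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP, flanked by arms of about 1 kb, with the guide target disrupted.

Four days after transfecting fetal fibroblasts, collect the fluorescent fraction, roughly 2%, and expand single cells. Use primers beyond the arms to establish both junctions and an unedited allele. Take uniform heterozygous colonies to nuclear transfer, without favoring the brightest.

This design supports healthy breeders with around half the fluorescence of random CAG lines. Confirm separation on your sorter. Mate carriers to wild types, and postpone expansion until founders and offspring walk normally well beyond five months.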